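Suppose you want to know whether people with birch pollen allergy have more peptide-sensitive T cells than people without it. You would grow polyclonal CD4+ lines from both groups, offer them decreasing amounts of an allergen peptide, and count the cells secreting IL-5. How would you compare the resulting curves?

You'll want EC50s, but midpoints can agree while low-dose responses differ. That happens with Gag293 lines from HIV controllers and treated patients. We can't assume it carries over to allergy or IL-5, so look. Dilute until every line reaches background, and find the smallest dose giving at least double that background. Now, a bigger response stays visible longer, so subtract background and set each line's maximum to one. Are the groups apart at low doses even then? Report that beside EC50. Do they overlap? Then use EC50 for avidity, and describe response size separately.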